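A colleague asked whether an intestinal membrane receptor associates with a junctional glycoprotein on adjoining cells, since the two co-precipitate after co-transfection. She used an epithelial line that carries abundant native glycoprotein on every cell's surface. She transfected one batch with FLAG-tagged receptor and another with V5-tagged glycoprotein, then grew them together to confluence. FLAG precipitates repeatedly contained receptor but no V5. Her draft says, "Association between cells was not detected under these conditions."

Her design suits the question, and her sentence can stand.

Mixing separately transfected cells can mislead when the bait needs partner in its own membrane and the bait cells have none. Here the line already displays plenty of glycoprotein, so every receptor cell has both proteins. The V5 tag also distinguishes the neighbour's copy from the resident one. There is no missing component to restore, and no reason to build another construct for the receptor cells.

The review can therefore follow the ordinary steps for a co-culture precipitation.

1. Confirm from her records that the V5 construct went only into the second batch. This is what makes V5 a marker of material from another cell.
2. Check that the populations had time to form contacts. Mixing about 24 hours after transfection and culturing together for 48 hours is a reasonable schedule.
3. Inspect the inputs for FLAG and V5, and confirm that both tagged proteins reach the surface. The tags should leave known binding motifs free.
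4. Verify that receptor recovery was good in each repeat, since a poor pull-down makes an empty partner lane uninformative.
5. Look at the usual backgrounds. A mix without tagged receptor shows sticking to the beads, empty-vector neighbours show antibody cross-reactivity, and lysates combined from separately grown batches show association after lysis. These would matter most if a longer exposure revealed a faint band.
6. Express any V5 signal relative to recovered receptor, and compare it with the empty-vector and combined-lysate samples. An antibody against total glycoprotein cannot substitute, because it would also see the receptor cell's own supply.

With those routine checks in order, she should present the inputs beside the precipitates and report the result as drafted. Her qualification is appropriate, because a weak or brief association might not survive detergent and washing.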